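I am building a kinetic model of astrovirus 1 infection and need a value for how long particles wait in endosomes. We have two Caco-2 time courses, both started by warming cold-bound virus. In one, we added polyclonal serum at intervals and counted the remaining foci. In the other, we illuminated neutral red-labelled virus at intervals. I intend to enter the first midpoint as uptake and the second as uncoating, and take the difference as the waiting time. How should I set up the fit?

Leave out that subtraction, because it may well give a negative wait. Half-escape from serum can take about two hours here, against roughly 45 minutes for genome release, although uptake physically comes first. A monoclonal can give about an hour, so the number depends on the reagent, and no general correction exists.

Fit serum escape as a separate observation, valid only for that virus, cell line and antibody treatment. Measure uptake by inactivating surface virus chemically or enzymatically, checking complete inactivation at time zero and sampling both early and late. Until then, report endosomal residence as undetermined.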